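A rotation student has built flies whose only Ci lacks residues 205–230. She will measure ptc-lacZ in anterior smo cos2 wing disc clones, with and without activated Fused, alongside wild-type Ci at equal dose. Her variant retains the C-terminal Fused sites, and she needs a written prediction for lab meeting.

Losing Cos2 blocks processing and sets a baseline, which Fused then shifts. Thus the effect equals (clone intensity with Fused − intensity without) / wild-type border intensity. Intact Ci needs no Cos2 for a strong positive shift. An incomplete set of sites probably does, even in a variant that is hyperactive when Cos2 is present. Her deletion removes the S218 cluster, so despite the retained sites, she should predict a negative or zero effect while wild type rises. Evidence for this reversal is limited, so she should test both directions.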